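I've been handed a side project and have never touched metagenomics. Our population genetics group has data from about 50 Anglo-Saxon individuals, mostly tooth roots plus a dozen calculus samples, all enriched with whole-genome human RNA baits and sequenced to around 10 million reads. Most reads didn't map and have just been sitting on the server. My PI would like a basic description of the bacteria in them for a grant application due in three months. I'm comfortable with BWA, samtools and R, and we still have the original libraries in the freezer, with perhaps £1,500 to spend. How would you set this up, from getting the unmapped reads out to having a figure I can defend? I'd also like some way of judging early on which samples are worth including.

I'd use the existing reads as a screen and spend the money shotgun sequencing the calculus libraries, provided they're pre-capture aliquots. Capture leftovers can show which bacteria are present, and calculus phylum proportions tend to hold up, but finer ranks may be biased.

1. Extract unmapped reads with samtools fastq -f 4 (-f 12 for unmerged pairs), checking that your BAMs retained them. Trim, keep reads of at least 30 bases, and remove duplicates and low-complexity sequence.
2. Run Kraken2 and Bracken against a database including human, bacteria and archaea. Include any blanks, and drop taxa below about 0.1%.
3. Judge samples with cuperdec or SourceTracker against calculus, skin and soil references. Keep those with a clear oral signal and roughly 100,000 classified reads or more. Expect most roots to look like soil. If you also profile by 16S, set a separate cutoff on assigned reads, since whole-genome capture can roughly halve the share assigned in calculus and leave roots with too few. Whether Kraken2 suffers similarly is uncertain.
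4. Map to a few abundant oral species, such as Tannerella forsythia, and check damage with mapDamage, allowing for UDG treatment.
5. Book sequencing now for the calculus, a few roots and blanks, at about 10 million reads each. That should be near your budget on a shared lane, but get a quote.

For the figure, show genus-level bars by tissue, an ordination alongside published calculus and soil (AncientMetagenomeDir lists ancient datasets), and a damage plot. Comparing captured and uncaptured pairs will measure any loss in classification and, at equal classified depth, the bias. If only captured material survives, present phylum-level calculus bars and authenticated detections, and label them as capture-derived.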